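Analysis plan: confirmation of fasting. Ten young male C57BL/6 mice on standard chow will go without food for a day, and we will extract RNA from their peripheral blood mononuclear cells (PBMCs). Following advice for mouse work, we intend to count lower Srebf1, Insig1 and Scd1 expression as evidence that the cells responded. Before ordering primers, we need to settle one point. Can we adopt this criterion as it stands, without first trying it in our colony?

The criterion comes from other people's mice, and results for these genes differ between labs. It is a sound starting choice, since in such males fasted for 24 hours the three SREBP-1 pathway genes fall. The PPARα targets used in humans can make the same fast look unsuccessful, with no clear rise in Cpt1a or Slc25a20 and a drop in Plin2. We will nevertheless order both panels and check them in our first cohort.

1. Collect 200 μl of fed blood two hours after lights-on.
2. A week later, fast the same mice for 24 hours from that hour and resample.
3. Verify weight loss and raised blood ketones.
4. Run all six genes, using Srebf1a primers for Srebf1, and confirm that the reference genes are stable.
5. Judge paired changes across the group, allowing for weaker responders.

If neither panel responds, we will examine group size, baseline feeding, detection limits and cell composition. If the PPARα targets rise, they are usable here. If only the SREBP-1 genes move as expected, we will adopt the proposed criterion and keep the samples.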